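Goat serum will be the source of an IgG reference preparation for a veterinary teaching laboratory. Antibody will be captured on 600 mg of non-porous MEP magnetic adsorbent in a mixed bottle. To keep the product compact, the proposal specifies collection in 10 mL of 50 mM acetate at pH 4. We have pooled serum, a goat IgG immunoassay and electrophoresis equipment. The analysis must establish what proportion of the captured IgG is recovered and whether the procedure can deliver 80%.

Batch recovery data arise from antibody dividing itself between the adsorbent and one fixed volume of liquid. The more adsorbent there is per milliliter, the more antibody stays bound. The proposal combines 60 mg/mL with a dilute buffer suited to columns, so most IgG could remain on the particles. We will vary acetate strength and particle concentration first, since going below pH 4 may achieve little.

1. We will bind and wash in 50 mM Tris-HCl, pH 8, without added salt, saving every fraction. Water rinses will be avoided because they may strip antibody.
2. Equal portions will be fully resuspended at 20 mg/mL and mixed for ten minutes in 0.05, 0.1, 0.5 or 1 M acetate, pH 4. The 0.5 M buffer contains roughly 0.08 M sodium acetate plus 0.42 M acetic acid before pH adjustment. Our planning assumption is about three quarters released at 0.5 M and under a fifth at 0.05 M.
3. Immunoassay amounts will give the released fraction, f = eluted/(feed − unbound − wash). SDS-PAGE will track albumin. Total protein would exaggerate the benefit of stronger buffers.
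4. We will favor the lowest strength capable of meeting the target. At 1 M, elution may add no purification, and the product may precipitate on thawing.
5. Volume will be chosen using the approximation f = 1/(1 + Kc), where c is particle concentration. A provisional K of 0.017 mL/mg for 0.5 M acetate predicts about half released in 10 mL and three quarters in 30 mL. We will fit K for each candidate buffer using portions at 20, 40 and 60 mg/mL.
6. If one elution misses 80%, we will add another. Two 30 mL steps should approach nine tenths.

These expectations rest on limited evidence with rabbit antibody, and laboratories do not all agree. We will verify them with goat serum, then confirm release in the full bottle.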